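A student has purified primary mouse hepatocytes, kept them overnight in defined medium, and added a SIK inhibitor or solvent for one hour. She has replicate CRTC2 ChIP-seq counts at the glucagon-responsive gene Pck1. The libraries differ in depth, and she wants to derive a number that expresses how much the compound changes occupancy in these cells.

Above background, reads scale roughly as depth times occupancy. Dividing by depth therefore gives relative occupancy, and fold change equals treated normalized density divided by solvent normalized density.

In animals, treated occupancy reflects baseline, direct drug action and any drug-induced rise in upstream hormone. Separating these requires hormone time courses and an unrelated inhibitor. Evidence for such rises is mixed, so check when dosing animals.

These cultures contain no pancreatic cells to release glucagon, making that hormonal contribution zero. Use the ordinary ratio, checking raw counts for a tiny denominator.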